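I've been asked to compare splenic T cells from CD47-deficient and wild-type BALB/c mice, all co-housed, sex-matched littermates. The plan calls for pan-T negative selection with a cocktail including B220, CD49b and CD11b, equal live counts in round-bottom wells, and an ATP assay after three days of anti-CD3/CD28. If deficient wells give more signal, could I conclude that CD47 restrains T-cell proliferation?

The usual objection would be differences in age or housing, but co-housed littermates take care of that. I'm less comfortable naming the cells by what was supposedly taken away. Removal is seldom equally effective across subtypes, and the leftovers can produce the very effect being measured. In flies, neurons thought to be excluded by the repressor GAL80 can go on expressing a transgene, probably because the repressor is outnumbered by its target.

My leftovers would be immature NK cells, which can lack B220, CD49b and CD11b. Their growth would add ATP that I'd ascribe to T cells, while their presence at seeding would mean fewer T cells per well. I can't predict the balance, so a higher signal wouldn't establish the claim.

In C57BL/6 mice, these cells pass through such cocktails, are more plentiful without CD47, and divide in stimulated cultures, especially in knockouts. I can only suspect the same of BALB/c until I look. The standard check is CD3, CD4, CD8 and NK1.1, but this strain needs NKp46 and CD122 in place of NK1.1. I'll stain both genotypes after isolation and at harvest, equalise CD3+ input, and follow dye dilution in CD4+ and CD8+ cells. Then I'll test whether any ATP difference survives sorting those cells before culture.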